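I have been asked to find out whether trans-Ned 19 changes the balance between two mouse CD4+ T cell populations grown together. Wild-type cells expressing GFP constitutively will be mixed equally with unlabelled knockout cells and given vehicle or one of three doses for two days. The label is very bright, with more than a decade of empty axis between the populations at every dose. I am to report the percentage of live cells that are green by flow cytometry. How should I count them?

I will put one gate in the middle of the empty stretch between the two populations and use it for every tube. That placement leaves room on both sides, which a line drawn against the edge of the unlabelled peak would not.

The drug does make me stop and think. Trans-Ned 19 adds GFP-channel signal in mouse CD4+ T cells, even with the UV laser off. If I were scoring a dim reporter that ran into the negative peak, any negatives lifted over a vehicle cutoff would be counted as green. I would then compare treated and vehicle cultures of GFP-free cells, and consider a cutoff for each dose if they differed.

Here, though, the gap stays wide and empty at every dose. An unlabelled cell that gets somewhat brighter is still far below the line, and I am only counting which side each cell falls on. Separate gates would return the same percentages.

I will select live single cells, apply the one GFP gate, and compare each dose's percentage directly with vehicle.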